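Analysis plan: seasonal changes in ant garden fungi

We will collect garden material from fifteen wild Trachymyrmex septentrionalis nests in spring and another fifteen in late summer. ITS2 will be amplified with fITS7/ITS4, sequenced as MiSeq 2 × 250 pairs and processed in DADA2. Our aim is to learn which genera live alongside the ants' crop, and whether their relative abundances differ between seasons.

The conventional choice would be to filter untruncated reads, then relax maxEE if too few survived. In these gardens, that workflow can erase a dominant genus. Read quality falls suddenly around base 125 in Trichoderma and around base 200 in Meyerozyma-rich samples, so these fungi are selectively discarded. A looser filter is unlikely to help, because nearly all Trichoderma pairs that pass still fail to merge.

We will therefore begin by running every raw library through Trimmomatic in paired-end mode with SLIDINGWINDOW:5:20. After removing primers, we will apply filterAndTrim (truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2, minLen=50), denoise and merge. We expect roughly 80% of Trichoderma pairs to merge, where otherwise hardly any would.

The three libraries with the lowest raw-to-merged retention, plus one typical library, will also be processed untrimmed. Merged counts per genus will show which fungi trimming restores, and variant lengths will show whether it costs long amplicons their overlap. If it does, we will first try gentler trimming.

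The seasonal comparison will use the window-trimmed table.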